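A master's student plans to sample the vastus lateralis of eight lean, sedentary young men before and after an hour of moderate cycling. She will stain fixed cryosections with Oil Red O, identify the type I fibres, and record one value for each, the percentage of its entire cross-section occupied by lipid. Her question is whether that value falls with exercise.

Question 1. When can this stain lead to a doubtful conclusion?

It can do so when the conclusion concerns location within a fibre. Oil Red O gives the periphery a greater share of lipid than BODIPY 493/503, and may show only peripheral depletion where BODIPY also shows central loss. Regional work calls for BODIPY, with its better droplet detection and repeatability.

Question 2. Does that concern apply to her project?

It does not, because she measures each fibre as a whole. Both dyes detect the overall loss from type I fibres after this kind of exercise. Their absolute values differ, but she is comparing two time points with a single dye.

Question 3. How should she proceed?

She should mount each man's samples together, use the same threshold throughout, and calculate 100 × stained area / fibre area. At least 13 type I fibres per biopsy is a workable start. She can then average within each biopsy and make a paired comparison across the men. She should go ahead with Oil Red O as planned.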